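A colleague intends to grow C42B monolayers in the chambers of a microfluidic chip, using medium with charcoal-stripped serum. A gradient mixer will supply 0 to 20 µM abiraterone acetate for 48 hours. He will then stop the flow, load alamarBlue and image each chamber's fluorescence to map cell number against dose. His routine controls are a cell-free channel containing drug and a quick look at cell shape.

The endpoint needs revising. In androgen-deprived C42B monolayers, 10–20 µM abiraterone acetate boosts alamarBlue fluorescence while DNA and ATP show no gain or a small loss. Imaging the dye on a chip gives no reason to expect otherwise, so his map could suggest that the drug promotes growth.

Neither control can clear the assay. The drug does not alter the signal in the absence of cells, so the empty channel will miss the effect. Inspection helps if brighter chambers look no fuller, but normal appearance proves little. LNCaP cells, for instance, look largely unchanged at 10 µM, when their signal is already raised.

After imaging, he should lyse each chamber separately and measure DNA with PicoGreen. Dividing fluorescence relative to vehicle by DNA relative to vehicle will reveal excess signal as a value above one. DNA avoids the false rise, but its match to actual counts cannot yet be taken for granted, so he should count cells in the chambers before lysis. I recommend mapping the response from DNA, backed by those counts.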